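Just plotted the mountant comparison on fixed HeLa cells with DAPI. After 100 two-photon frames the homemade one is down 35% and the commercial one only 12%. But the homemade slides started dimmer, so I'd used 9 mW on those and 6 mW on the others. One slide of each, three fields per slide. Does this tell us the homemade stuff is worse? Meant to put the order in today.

Not yet, though the power difference probably explains only part of the gap. Going from 6 to 9 mW gives up to 2.25 times the two-photon excitation. Some dyes bleach as the cube of power or more, but fixed DAPI in antifade can lie between linear and square. Assuming exponential decay, the commercial slide's 12% loss would then become about 17 to 25% at 9 mW, short of your 35%. That hints that the homemade medium protects less well, but the scaling is uncertain for your wavelength and mountants, so compare at equal power. With one slide each, the three fields also can't separate the mountant from differences in slide preparation.

The dimmer start may be just as useful a finding. If the homemade medium really needs more power for the same image, that is a practical disadvantage even if it protects equally well. But uneven staining, quenching by the antifade or a refractive index mismatch could each be responsible.

You can get a much better answer in about an hour with the same slides. Image three fresh fields on each at both 6 and 9 mW, keeping wavelength, zoom, dwell and gain identical and alternating between slides. Subtract background, avoid saturation, and compare both starting brightness and fractional loss at each power. Focus on a neighboring field so that you don't bleach the test area beforehand.

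If the commercial slide is brighter and fades no faster, order it. If the fading matches and the homemade one is bright enough for your analysis, there is little reason to switch. Before committing to a large supply, confirm with three coverslips per mountant, stained together and given the recommended curing time. Check the homemade batch as well: it should usually be around pH 8 to 9, and one containing phenylenediamine should be replaced if it has turned dark brown.

If you can't get on the microscope today, order one small bottle. Losing only 12% in 100 frames shows that it works well for your purpose, even though you haven't shown that it is better.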